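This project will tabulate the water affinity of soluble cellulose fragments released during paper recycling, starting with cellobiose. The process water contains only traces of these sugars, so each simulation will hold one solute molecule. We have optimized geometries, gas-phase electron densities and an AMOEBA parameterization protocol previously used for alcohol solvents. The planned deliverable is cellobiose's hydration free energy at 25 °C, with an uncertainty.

Keep cellobiose's oxygen quadrupoles at their full gas-phase size. Check the finished parameters against the unscaled ones, and reverse any reduction by dividing all affected components by its factor. Alcohol protocols normally apply 0.6–0.7 to hydroxyl oxygens, sacrificing around 1 kcal/mol of favorable hydration at each. That amounts to about 5 kcal/mol for glucose and more for cellobiose, with its eight hydroxyls. Experimental references for such involatile compounds are uncertain, and the report should say so. Exclude concentrated evaporator liquors from its scope, because unscaled quadrupoles aggravate overly slow diffusion at high sugar content.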